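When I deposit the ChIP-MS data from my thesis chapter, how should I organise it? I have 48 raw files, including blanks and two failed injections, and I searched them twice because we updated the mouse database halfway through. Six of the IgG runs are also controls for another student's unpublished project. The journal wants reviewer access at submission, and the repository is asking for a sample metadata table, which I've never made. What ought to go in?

I'd make one private ProteomeXchange submission, through PRIDE unless you've already started elsewhere, containing the raw files, final search results, sample metadata and a short README. Include every run used in the analysis, plus the blanks, clearly labelled. The two failed injections can be left out if they contributed nothing, with the reason noted in the README. If they were part of the final search, include them and mark them as excluded downstream.

Deposit the search that supports your figures, with its exact FASTA, contaminant list, database release, software version, parameters and peptide and protein tables. If the figures mix the two searches, it's best to regenerate them from one search of all relevant runs against the newer database. Failing that, deposit both and state which supports each figure. Keep the raw filenames unchanged, since the results refer to them.

The six IgG runs need to go in if your analysis uses them. Talk to the other student and your supervisor first, as those files will become public with yours. You needn't describe their project, and they can cite your accession later. Check that your search outputs don't contain their experimental samples.

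For the metadata, use SDRF-Proteomics, a tab-separated table with one row per raw file for label-free data, or one per channel per file for labelled data. Start from the vertebrate template or the lesSDRF web tool. Record sample name, organism, tissue or cell type, genotype or treatment, biological and technical replicate, fraction, label, instrument, enzyme, modifications and filename. Add antibody details and batch, and make the IP target a factor value. Reinjections share a sample name and biological replicate number. Use "not applicable" where appropriate for blanks, and list which IgG controls go with which IPs in the README.

Validate the table with sdrf-pipelines and upload a week or two before submitting. Put the accession in the manuscript, give the journal the reviewer credentials, and test that login yourself first.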